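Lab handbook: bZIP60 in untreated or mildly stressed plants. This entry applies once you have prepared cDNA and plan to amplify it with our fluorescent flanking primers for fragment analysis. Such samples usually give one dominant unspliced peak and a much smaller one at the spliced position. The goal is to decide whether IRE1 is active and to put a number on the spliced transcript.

1. Run genomic DNA replicates with identical reagents and cycling, matching the samples' unspliced input. Unspliced template alone can produce a reproducible spliced-size peak, probably owing to its double hairpin. This can explain an entire faint signal, and template-free blanks miss it.

2. Include a DTT-treated positive and, if available, IRE1 double mutant cDNA. The mutant also covers reverse transcription artifacts and should correct to about zero.

3. Test template dilutions, because a saturated unspliced peak inflates percentages.

4. If it saturates, process roughly 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples and fit the linear range. Copies per microgram equal N × D / m − B, using interpolated copies N, cDNA dilution factor D, micrograms of RNA m, and genomic background B in matching units.

5. If both peaks are linear, report 100 × (f − b) / (1 − b), where f and b are the sample and genomic spliced molar fractions.

6. Record signals below the background mean plus three standard deviations as "no splicing detected above background." Lower activity remains possible.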